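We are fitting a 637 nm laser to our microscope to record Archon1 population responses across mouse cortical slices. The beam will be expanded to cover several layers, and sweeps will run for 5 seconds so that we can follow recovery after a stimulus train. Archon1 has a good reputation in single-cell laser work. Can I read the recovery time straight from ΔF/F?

Each trace combines voltage responses with any change in the baseline light from indicator and tissue. Under lamps or LEDs, Archon1 slices can lose 4–5% in 3 seconds. Your laser may behave differently, but single-cell stability does not settle that. Record two 5-second sweeps without stimuli, in the same field at the same power. Scale every sweep to its starting brightness and subtract the first blank from the stimulated sweep. Subtract it from the other blank to estimate your error. Fit recovery only where the signal is far above that remainder.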